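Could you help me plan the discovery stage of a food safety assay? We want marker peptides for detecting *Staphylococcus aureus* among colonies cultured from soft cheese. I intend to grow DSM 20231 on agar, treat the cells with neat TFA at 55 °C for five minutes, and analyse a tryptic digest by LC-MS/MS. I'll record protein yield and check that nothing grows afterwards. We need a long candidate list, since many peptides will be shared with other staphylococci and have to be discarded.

Build your list from a bead-beaten extract. With the strain and growth format you describe, TFA would shrink the number of identified peptides to about a third before you had discarded a single shared one. You could record a respectable yield and no growth and still have that deficit. Here is the plan I would follow.

**Extract the protein.** Measure out cells corresponding to 2 mL at an OD600 of 1 and rinse them with PBS. Take them up in 500 µL of 2% SDS and give them 10 minutes at 95 °C. Homogenise with 0.1 mm silica beads for 45 seconds at 6.5 m/s, three times in all, waiting 90 seconds between runs. Pellet the debris at 10,000 × g for 5 minutes and collect the liquid above it. Keep your plating step to verify inactivation.

**Clean it up.** Combine 20 µg of the extracted protein with 150 µg of magnetic SP3 beads, and bring the mixture to 70% ethanol. Using a magnet, rinse the beads three times with 80% ethanol and finally once with acetonitrile.

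**Make the peptides.** Cover the beads with 100 µL of 100 mM HEPES at pH 8.5, with 10 mM TCEP and 50 mM chloroacetamide. After one hour at 37 °C, add 0.4 µg of trypsin, which is a 1:50 ratio, and continue overnight at that temperature. Acidify the digest and desalt it on C18. SP3 tends to leave fewer missed cleavages than gel or solution digests of such extracts, which helps when you want fully cleaved markers.

**Choose the candidates.** Acquire your discovery runs and screen the identified peptides against related staphylococci, other cheese organisms and milk proteins. Take the specific, consistently detected ones forward into targeted assay development.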